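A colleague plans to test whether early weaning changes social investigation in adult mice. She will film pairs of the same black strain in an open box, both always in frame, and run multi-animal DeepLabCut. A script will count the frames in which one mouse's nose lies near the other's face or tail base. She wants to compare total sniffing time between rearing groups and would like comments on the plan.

The weak link is the tracking during sniffing. Multi-animal DeepLabCut drops keypoints when look-alike mice press together, and her script cannot count a sniff without a nose. Close investigation could therefore be undercounted.

She should hand-label held-out contact scenes from both groups and calculate correct points over all true points. Using predicted points as the denominator would overlook the omissions.

If those dominate, she should track six points per mouse, correct swaps, and draw two per animal onto the footage in individual colors. A single-animal EfficientNet_b0 project then gets separate landmarks for each mouse. She should label by marker, estimate hidden parts, and train and predict on marked videos, adding about 200 frames per round until held-out accuracy plateaus.

This recovers more correct keypoints in version 2.2.3, though she must check newer releases and unseen pairs. Misplacements sometimes increase and could create false sniffs, so she should count them and identity errors separately. I recommend postponing the group comparison until that check, then switching if correct points rise and misplacements remain tolerable.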